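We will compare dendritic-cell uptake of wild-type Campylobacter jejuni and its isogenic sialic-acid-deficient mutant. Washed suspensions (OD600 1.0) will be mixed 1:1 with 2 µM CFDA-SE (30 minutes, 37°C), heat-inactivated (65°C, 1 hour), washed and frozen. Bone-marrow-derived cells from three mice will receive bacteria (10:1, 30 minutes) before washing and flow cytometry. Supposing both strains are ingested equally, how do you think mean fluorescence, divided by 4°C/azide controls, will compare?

I first want to know what the division actually removes. The warm sample contains cell autofluorescence, attached bacteria and ingested bacteria, while the cold control contains mainly the first two. Brightness per bacterium scales the bacterial terms but leaves autofluorescence alone, so it cancels only if attached bacteria dominate the control. After washing, I doubt they will. If one strain were twice as bright, a ratio of 5 could become nearly 9 with no change in uptake.

Is such a difference likely, though? CFDA-SE diffuses into bacteria, is cleaved by esterases and couples to protein amines. Sialic acid on the lipooligosaccharide is neither its target nor part of its activation. Losing that sugar could alter permeability somewhat, but the diacetate is uncharged, and these isogenic strains are labelled alive, at matched density, before identical heating and washing. With cultures of the same age, I would expect only a modest difference. A 10% mismatch would move that ratio from 5 to about 5.4, which would hardly change the reading.

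I also wonder whether the denominators match, since sialylated bacteria could bind Siglecs even in the cold. Extra attachment would raise both wild-type readings and pull their ratio towards one. However, it would have to contribute a sizeable share of the control fluorescence. At ten bacteria per cell, followed by washing, I expect both controls to sit fairly close to autofluorescence.

So, given equal ingestion, I expect similar normalised fluorescence for the two strains, with both above one. That agreement rests on similar labelling and cold binding, because the division guarantees neither. I would run a thawed aliquot of each labelled stock on the cytometer and compare the raw cold controls with cells given no bacteria, adjusting the background-subtracted signal for brightness only if the stocks clearly differ.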